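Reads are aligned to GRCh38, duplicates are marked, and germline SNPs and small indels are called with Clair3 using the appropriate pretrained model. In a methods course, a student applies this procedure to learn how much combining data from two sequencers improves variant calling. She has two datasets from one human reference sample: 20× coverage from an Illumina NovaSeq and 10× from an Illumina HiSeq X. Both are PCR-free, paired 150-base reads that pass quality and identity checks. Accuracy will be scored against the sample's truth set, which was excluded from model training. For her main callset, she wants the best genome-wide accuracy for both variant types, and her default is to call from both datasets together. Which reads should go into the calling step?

Combining the datasets raises average coverage from 20× to about 30×, which should help unless the extra reads bring in something that misleads the caller.

Both sets come from the same sample and pass identity checks, so they support the same germline alleles. Both are paired 150-base reads, so they should align to GRCh38 in much the same way. Duplicate marking will remove some coverage, because patterned flow cells can produce duplicates even from PCR-free libraries. However, independent fragments rarely share both endpoints at this depth, so merging should cost almost nothing extra.

The reads then reach Clair3, where a mixture could cause trouble if its parts needed different models. Here, both instruments produce Illumina short reads with mainly substitution errors, and the same Illumina model applies. Their chemistry and quality-score binning differ, but those differences are small beside the evidence gained from 50% more reads. Indels could suffer if one library introduced PCR slippage in repeats, but both are PCR-free. A depth of 30× is also ordinary for the model, and excluding the truth set from training removes the concern that the score rewards memorized answers.

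The added depth matters most where coverage dips. A heterozygous site with ten reads has about a 5% chance of showing the alternative allele twice or less, whereas with fifteen reads that falls to about 0.4%. I would therefore expect a modest improvement for both SNPs and indels, although regions that short reads cannot map will stay difficult.

She should keep her default and call from the NovaSeq and HiSeq X reads together.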